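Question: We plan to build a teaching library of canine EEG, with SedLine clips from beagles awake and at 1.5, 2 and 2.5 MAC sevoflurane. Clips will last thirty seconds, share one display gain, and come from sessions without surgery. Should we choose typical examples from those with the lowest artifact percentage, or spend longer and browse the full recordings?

Best answer: Cautery interference would be the usual concern, but nobody is operating. What matters more is that an automatic quality score would be choosing examples of a state in which the signal almost disappears. Software may take a very faint signal for a faulty one, and then the best-scoring samples stop being typical.

Your faint signal is the flat EEG of deep anesthesia. Picking by score could favor the more active stretches and teach students that 2.5 MAC looks livelier than it does.

Browse the recordings. In dogs, SedLine sometimes labels heavy suppression as artifact without any movement. On limited evidence, average artifact under deep sevoflurane exceeds the awake value, although at peak suppression under isoflurane or propofol it falls below it, for unknown reasons. View each candidate's raw trace alongside its suppression ratio and muscle activity. A nearly flat clip with quiet muscles and acceptable impedance belongs in the library even if flagged. Check unflagged clips the same way before captioning their depth, since they can be heavily suppressed too.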